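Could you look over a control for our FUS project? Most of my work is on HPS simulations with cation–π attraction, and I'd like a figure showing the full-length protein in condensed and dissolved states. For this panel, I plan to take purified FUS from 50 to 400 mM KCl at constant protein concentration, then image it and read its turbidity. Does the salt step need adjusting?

Your salt step is fine. An adjustment is needed when FUS is simulated with HPS plus cation–π, where removing the Coulomb term has no detectable effect on the critical temperature and the low-salt reference takes a fourfold weight. This panel uses purified protein, however, and real FUS is well mixed at 400 mM KCl whatever a model does. Its condensates dissolve above roughly 125 mM and return only beyond 1.5 M. Prepare the 50 and 400 mM samples with matched buffer, temperature and incubation time, and collect your images and turbidity readings as planned.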